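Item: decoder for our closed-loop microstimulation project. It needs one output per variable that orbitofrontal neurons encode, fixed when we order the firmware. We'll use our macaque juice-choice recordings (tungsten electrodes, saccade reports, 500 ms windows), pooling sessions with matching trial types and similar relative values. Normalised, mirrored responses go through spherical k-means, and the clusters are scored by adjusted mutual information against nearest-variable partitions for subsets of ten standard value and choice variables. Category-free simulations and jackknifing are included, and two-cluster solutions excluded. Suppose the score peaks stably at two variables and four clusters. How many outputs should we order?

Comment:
Four clusters and two variables agree neatly, since mirroring gives every response an opposite and each variable should occupy two poles. So we have no reason to count four clusters as four signals. What we need to settle is whether the best-scoring partition counts everything the neurons encode.

Pooling could smear the clusters, but matching trial types and relative values limits that. Chance structure is addressed by the category-free simulations, and dependence on a few observations by the jackknife. Those checks support real, reproducible clustering. They cannot show that the procedure returns the correct number of variables, because a systematic undercount would be just as stable.

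That possibility survives when we consider what happens to each response. Normalisation reduces it to a direction across trial types, and in juice choice several candidate variables point in similar directions. Chosen value correlates with the offer values, and chosen juice with their difference. Noisy populations encoding distinct variables can therefore overlap. K-means may divide them unreliably at fine resolution while finding a broad grouping very consistently, and adjusted mutual information rewards that agreement. Its chance correction does nothing to restore merged distinctions. Our peak also sits at the smallest mirrored solution we allow, which is just where a preference for coarse partitions would put it.

Two outputs could thus leave us permanently unable to separate signals we want to stimulate against. The usual account of this task distinguishes offer value A, offer value B, chosen value and chosen juice, and this peak is too weak a reason to discard any of them.

We will plan on four outputs, with good confidence that two is unproven but only moderate confidence in four as the true count. Before sending the order, we will simulate those four populations using our own trial types and noise, then run the unchanged pipeline. If it again reports two, the peak cannot justify smaller firmware; reliable recovery of four would reopen the decision.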